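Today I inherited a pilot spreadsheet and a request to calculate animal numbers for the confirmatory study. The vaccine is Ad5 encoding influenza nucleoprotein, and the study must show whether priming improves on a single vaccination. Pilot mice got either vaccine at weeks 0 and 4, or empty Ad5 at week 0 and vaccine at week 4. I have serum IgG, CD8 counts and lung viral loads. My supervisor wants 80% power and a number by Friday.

The number will hinge on the effect size, so I should ask what the pilot gap represents. Its controls had already seen Ad5 when they were vaccinated. In mice, that usually lowers or wipes out antibody and CD8 responses to the insert, and it can weaken protection. The gap probably combines real priming with harm to the controls. Since sample size goes with the inverse square of the effect, assuming twice the true gain would leave me with about a quarter of the mice I need.

Here is how I will proceed.

1. I will define the target as A − B in mean logs, where A is vaccine twice and B is buffer followed by vaccine. Adding B is the change that matters most.
2. I will retain empty vector followed by vaccine as C, and include buffer twice as D for the challenge baseline. Dose, route and timing will match.
3. I will not plug in the pilot difference. It estimates A − C, and A − B = (A − C) + (C − B). Nothing in the spreadsheet supplies the last term.
4. I will agree on a primary endpoint and the smallest worthwhile log difference, d, with my supervisor. For 80% power at a two-sided 5% level, I need roughly 16 × s²/d² mice per group, where s is the standard deviation of the logs. The pilot can suggest s, though values stuck at the detection limit will make it look too small.
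5. I will prespecify C − B, with two-sided confidence intervals, for IgG, CD8 counts and lung virus separately. A bleed before week 4 will confirm anti-Ad5 antibodies.

I expect suppression, but reports from different labs conflict. Antibodies can even go up with epitopes on the fiber or, for reasons nobody knows, Friend virus antigens. Neither describes our construct, yet step 5 is how I will find out. Friday's answer will be a four-arm design powered against buffer-first mice.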